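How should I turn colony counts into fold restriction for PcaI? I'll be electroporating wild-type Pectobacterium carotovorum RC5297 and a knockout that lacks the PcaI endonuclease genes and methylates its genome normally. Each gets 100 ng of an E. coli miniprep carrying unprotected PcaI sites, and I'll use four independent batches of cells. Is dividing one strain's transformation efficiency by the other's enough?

Each colony comes from a plasmid that entered a cell and escaped cutting, so the ratio reflects whichever barriers differ between your strains. It misleads in RC5297 when the PcaI methyltransferase is deleted too, which releases the methylation-dependent nuclease PcaII. Your knockout retains methylation, so PcaII stays silenced and simple division works.

Calculate transformants per microgram, subtract the wild type's log efficiency from the knockout's for each batch, and back-transform the mean difference and its confidence limits. Report that value as fold restriction of your plasmid by PcaI.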